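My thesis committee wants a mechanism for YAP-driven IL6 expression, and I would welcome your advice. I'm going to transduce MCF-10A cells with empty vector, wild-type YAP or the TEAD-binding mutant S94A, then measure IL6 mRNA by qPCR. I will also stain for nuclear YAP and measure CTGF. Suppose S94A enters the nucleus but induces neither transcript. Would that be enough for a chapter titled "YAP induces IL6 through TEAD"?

No, and you should expect a direct test to go against that title. In MCF-10A cells overexpressing wild-type YAP, TEAD depletion raises IL6 while canonical TEAD targets fall. S94A also weakens YAP's association with serum response factor (SRF), and lost recruitment by SRF is the likely reason it fails. Nuclear staining and loss of CTGF induction do not show that its other interactions are intact.

Add these four groups:

- Wild-type YAP with control shRNA
- Wild-type YAP with shRNA against TEAD1, TEAD3 and TEAD4 together
- Empty vector with control shRNA
- Empty vector with the TEAD shRNA

Confirm the knockdown by a fall in CYR61 and ANKRD1, which are cleaner markers than CTGF because CTGF also depends on SRF. Then compare IL6 in each YAP group with its own vector group. You need those baselines because TEAD suppresses IL6 even when it cannot bind YAP, so a rise need not reflect the YAP–TEAD complex.

If induction persists, retitle the chapter to say that it requires the serine 94 region and survives TEAD knockdown.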